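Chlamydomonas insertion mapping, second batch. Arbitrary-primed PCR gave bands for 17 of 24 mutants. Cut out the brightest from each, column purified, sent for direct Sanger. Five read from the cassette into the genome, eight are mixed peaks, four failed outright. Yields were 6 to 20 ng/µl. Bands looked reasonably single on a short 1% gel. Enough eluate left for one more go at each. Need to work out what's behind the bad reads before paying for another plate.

My best bet is that the eight mixed reads are comigrating products, which a short 1% gel would hide. The four failures are more likely too little template or products lacking the cassette primer site. Before spending eluate, I'll check the traces.

- Clean cassette followed by mixed peaks at the junction means multiple flanks, so I'll separate or clone them.
- Mixed from the start suggests multiple templates or the same primer at both ends. A nested cassette sequencing primer should help.
- A good start that collapses suggests GC-rich structure, so I'll request the GC-rich protocol.
- No signal at the lowest yields points to quantity, especially as NanoDrop can overread gel extracts.

I'll reamplify 1 µl of a 1:50 dilution of each with a further nested cassette primer and the arbitrary primer's partner tag, adding 1 M betaine and including one successful sample. On a long 2% gel, real junctions should show the predicted small size drop, and doublets should separate.

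Only clean, Qubit-measured bands will go back, a few tubes first, with a primer about 80 to 100 bases inside the cassette. Anything that won't nest gets another arbitrary primer or the other cassette end.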